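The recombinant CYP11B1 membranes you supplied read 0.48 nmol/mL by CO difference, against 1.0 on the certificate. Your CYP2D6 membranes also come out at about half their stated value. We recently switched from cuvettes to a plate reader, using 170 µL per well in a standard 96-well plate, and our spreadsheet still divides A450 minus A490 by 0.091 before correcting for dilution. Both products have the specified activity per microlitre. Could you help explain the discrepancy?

The discrepancy almost certainly comes from the shorter light path in your plate. The factor 0.091 assumes a 1 cm cuvette, whereas 170 µL in a standard flat-bottomed well is about 0.5 cm deep. Correcting for that brings your 0.48 nmol/mL to about 0.96, in good agreement with the certificate. It also explains why both products read half their stated value while retaining full activity.

Please change the spreadsheet to divide A450 minus A490 by the product of 0.091 and the path length in centimetres, then multiply by the dilution factor. For your current volume, the divisor is about 0.046.

The exact path depends on the plate and meniscus, so it is worth measuring once. Read 170 µL of your assay buffer at 975 and 900 nm, and divide that difference by the same measurement in a 1 cm cuvette. If your reader cannot reach those wavelengths, measure the CO difference of one membrane dilution in both formats. Either ratio of plate to cuvette gives the path in centimetres. Keep the volume and buffer constant afterwards, and leave automatic path correction off so that you don't correct twice.

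You can continue using both products at their certified concentrations. Do recalculate any results based on the plate readings, since turnover per nanomole of P450 will have been overestimated about twofold.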